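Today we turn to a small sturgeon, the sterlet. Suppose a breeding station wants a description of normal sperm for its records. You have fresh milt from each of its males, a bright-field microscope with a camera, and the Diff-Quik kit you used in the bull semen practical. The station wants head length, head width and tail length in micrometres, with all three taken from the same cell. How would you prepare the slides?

Most people would dip in Diff-Quik until tails appear. In Russian sturgeon, that swells heads despite fixation, as does plain eosin, while brief dips leave tails barely visible. When timing only exchanges faults, change the stain.

Use Spermac. Fix for 5 minutes, dry for 15 minutes at 37 °C, then give solutions A, B and C 1 minute each, washing in tap water after each. Air-dry and measure at 1000×. The evidence is limited and concerns Russian sturgeon, so first check your sterlet head sizes against unstained cells.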